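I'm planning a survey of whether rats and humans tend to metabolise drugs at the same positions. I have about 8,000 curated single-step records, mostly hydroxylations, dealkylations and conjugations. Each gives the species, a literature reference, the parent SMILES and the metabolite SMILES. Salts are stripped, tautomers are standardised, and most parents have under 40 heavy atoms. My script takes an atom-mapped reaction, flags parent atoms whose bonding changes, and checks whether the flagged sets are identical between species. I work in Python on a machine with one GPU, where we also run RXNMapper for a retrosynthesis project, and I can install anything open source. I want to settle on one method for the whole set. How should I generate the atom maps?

Your records pair one parent with one metabolite, and most differ by a single local change. They are also unbalanced, because the oxygen donor, conjugating cofactor or departing fragment is missing. RXNMapper is the obvious choice, since it is installed, fast and designed for atom mapping.

Suppose the finished survey reported species differences that were not real. The likeliest cause would be a few misplaced atoms, because your test demands identical sets and one stray flag breaks a match. RXNMapper learned from synthetic reactions, where product atoms generally come from the listed reactants. A glucuronide brings many carbons and oxygens with no listed source, and nothing obliges the model to preserve the parent's skeleton when assigning them. With conjugations forming a major class, that is a credible risk.

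A maximum common substructure search uses exactly what you know about these records, which is that the skeleton mostly survives. In hydroxylation and conjugation, the parent generally sits inside the metabolite, and in dealkylation the reverse holds. Such searches can be slow, but closely related molecules of under 40 heavy atoms should rarely cause difficulty. They handle rearrangements poorly, but those should be a small minority here. Salts and tautomers, which could otherwise create spurious changes, have already been dealt with.

Symmetry remains a problem for either method. The two methyls of a dimethylamine are the same metabolic site, yet different atom numbers would make them look like a disagreement. Fortunately, that can be fixed in the comparison itself.

I would use RDKit's maximum common substructure search throughout, matching elements, allowing bond orders to differ and breaking ties by the fewest bond changes. Treat unmatched atoms as added or lost groups, and flag the parent atoms at the bonds made, broken or altered. As precautions, compare sites by their symmetry classes in one canonical parent, and inspect about a hundred maps spread across reaction types, including any timeouts or poor overlaps. I am fairly confident that this will suit your data better than RXNMapper, although that is an expectation until you have seen the maps.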